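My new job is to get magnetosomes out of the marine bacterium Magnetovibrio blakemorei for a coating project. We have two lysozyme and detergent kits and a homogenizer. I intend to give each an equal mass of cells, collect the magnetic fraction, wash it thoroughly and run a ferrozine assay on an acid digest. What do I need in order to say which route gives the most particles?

Ferrozine will report all the iron in my digest, including any that never left a cell. In frozen, stationary-phase Magnetospirillum gryphiswaldense MSR-1, at lab scale with one such reagent, about 90% lysis leaves whole cells even after extensive washing and a sucrose cushion. Those preparations also contain more iron than mechanical ones, perhaps owing to the cells' contents. That isn't established for my organism or kits, so I'll count cells in all three products.

The homogenizer will be my default: one pass at 10 kpsi and 4°C, with 10% (w/v) cells in 50 mM HEPES, 5 mM EDTA, pH 7.4.

I must measure iron per cell before lysing anything. Afterward I'll disperse each product and count under phase contrast as well as with a DNA stain, which alone could miss damaged cells. A known spike of cells will test my counting. Multiplying each count by iron per cell gives an upper estimate of trapped iron.

If that approaches the difference between routes, or clumps could be hiding cells, I'll re-extract mechanically. If it falls far short in well-dispersed samples, I'll rank on the unadjusted ferrozine values.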